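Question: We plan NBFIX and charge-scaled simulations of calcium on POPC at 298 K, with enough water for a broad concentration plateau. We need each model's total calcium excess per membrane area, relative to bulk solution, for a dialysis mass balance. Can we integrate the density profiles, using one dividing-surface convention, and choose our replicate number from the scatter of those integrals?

Best answer: A poorly defined baseline often spoils such integrals, but your plateau supplies one. You are pooling everything at the interface, which exaggerates association whenever bystanders are mistaken for attached material. Hydrated calcium does sit at the same depths as coordinated calcium, and that is why these models can show similar profiles on POPC although NBFIX forms far fewer contacts.

This only causes an error if the answer depends on which ions touch lipid. Your mass balance needs all the excess calcium, and an ion contributes equally whether or not it keeps its water. Go ahead and integrate the excess over bulk, allow for the two leaflets, and set the replicate number from the scatter between independent runs.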